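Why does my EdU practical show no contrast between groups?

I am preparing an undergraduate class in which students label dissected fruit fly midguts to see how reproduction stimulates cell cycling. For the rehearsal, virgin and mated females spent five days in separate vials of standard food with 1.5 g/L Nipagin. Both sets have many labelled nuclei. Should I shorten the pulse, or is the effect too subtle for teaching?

Before changing the pulse, tilt the virgin vials under a lamp. A shiny, slimy coating suggests microbial growth, which can stimulate gut stem cells enough to make virgins resemble mated females. No labelling adjustment removes that stress.

If the coating is there, rehearse again with both sets on 3 g/L Nipagin, using identical solvent amounts and replacing vials at least every other day. Doubling is an informal starting point, so make sure the slime disappears without harming survival or egg production. Judge the practical once your virgins have clean food and sparse labelling.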